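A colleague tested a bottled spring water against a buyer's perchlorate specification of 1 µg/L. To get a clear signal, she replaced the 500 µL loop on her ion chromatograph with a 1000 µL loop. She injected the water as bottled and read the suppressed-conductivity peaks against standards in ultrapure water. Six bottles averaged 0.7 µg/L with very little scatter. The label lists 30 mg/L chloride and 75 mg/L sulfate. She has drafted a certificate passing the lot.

The certificate should be held. The bigger loop improved her standards, but it also doubled the load of minerals ahead of perchlorate. Sitting on their tail, a peak near 1 µg/L can lose a third to a half of its apparent area. Agreement among bottles cannot expose this, and switching to peak height will not cure it.

She should verify the anion content, then add 1 and 5 µg/L perchlorate to a comparable water that contains none. For each loop, she should calculate recovery as spiked-water response divided by the response of the same concentration in ultrapure water. The low spike matters most, because losses shrink at higher levels. This effect does not appear in every laboratory, which makes her own check essential.

If the large loop recovers less than 70%, her 0.7 divided by that fraction exceeds the specification, and the lot is a probable failure. She should retest with a sufficiently sensitive volume that recovers 85–115%, and confirm by matrix-matched calibration or mass spectrometry before signing.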